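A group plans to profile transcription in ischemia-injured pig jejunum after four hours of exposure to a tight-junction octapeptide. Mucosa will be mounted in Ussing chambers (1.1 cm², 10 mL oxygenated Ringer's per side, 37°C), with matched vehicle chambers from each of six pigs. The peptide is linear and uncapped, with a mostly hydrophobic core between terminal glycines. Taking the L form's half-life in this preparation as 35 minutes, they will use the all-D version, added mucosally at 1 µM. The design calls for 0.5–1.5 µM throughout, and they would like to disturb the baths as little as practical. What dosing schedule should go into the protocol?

Once pipetted into the mucosal bath, the peptide circulates past brush-border peptidases and enzymes shed by injured cells. These are the likeliest reason that the L form disappears in 35 minutes, and they depend heavily on stereochemistry. The all-D version should largely escape them. Its terminal glycines are achiral and uncapped, so some trimming is conceivable, but nearby D residues generally make such ends poor substrates.

Borrowing the L form's half-life would have you adding half the starting dose every 35 minutes. If the D form persists, the second top-up takes it to about 2 µM, and the sixth to about 4 µM. You would be profiling tissue exposed above your range for most of the experiment. Replacing the bath each time would prevent accumulation, but would repeatedly disturb mucosa that is trying to repair.

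An intact molecule has few other exits. It could cross the injured tissue, but with 10 mL over 1.1 cm², even a generous permeability of 0.00001 cm per second removes under 2% in four hours. Modest evaporation will not raise the concentration by half. The less predictable route is sticking, because the molecule spends those hours passing chamber walls, mucus and gas bubbles, and there are only 10 nanomoles of a fairly hydrophobic peptide present. That is a real risk, although all losses together would have to exceed half the dose before you left the permitted range.

Since neither sticking nor trimming can be calculated from the L form's decay, I would run one pilot chamber with injured tissue and normal gassing, measuring intact peptide by LC-MS in small samples just after mixing and at one, two and four hours. If it stays above 0.5 µM, as I expect, no further dosing is needed. Otherwise, schedule a 0.5 µM top-up at the interval it takes to fall to about 0.6 µM.

Write the protocol as a single mucosal addition to 1 µM at time zero, with matched vehicle and no top-ups unless that pilot requires them.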